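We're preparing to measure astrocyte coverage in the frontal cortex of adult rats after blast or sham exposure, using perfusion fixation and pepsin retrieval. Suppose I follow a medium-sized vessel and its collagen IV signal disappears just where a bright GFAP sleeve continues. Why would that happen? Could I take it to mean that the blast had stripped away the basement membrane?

The reason for that pattern is unsettled, and it would not demonstrate that the membrane is gone. The pattern itself is very common in perfusion-fixed adult rat cortex: strongly GFAP-positive segments show faint or no collagen IV despite pepsin. Uninjured rats have it too, so such a vessel cannot by itself implicate blast.

You can protect your measurement without an explanation. A collagen-based outline would discard that stretch, sleeve and all.

Stain extra sham and blast sections with both antibodies plus an endothelial marker that comes through digestion intact. In z-stacks, determine what fraction of GFAP-rich and GFAP-poor segments lacks collagen signal, comparing like depths and calibers.

If you find breaks, try outlining vessels independently. A fluorescent dextran–acrylamide cast, perfused cold, is nearly complete and preserves GFAP in mice, where tomato lectin misses vessel area and fluorescent gelatin reduces GFAP-positive area. Verify continuity and GFAP preservation in your own rats. Then measure coverage with the verified label, and report the breaks simply as gaps in collagen IV staining.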